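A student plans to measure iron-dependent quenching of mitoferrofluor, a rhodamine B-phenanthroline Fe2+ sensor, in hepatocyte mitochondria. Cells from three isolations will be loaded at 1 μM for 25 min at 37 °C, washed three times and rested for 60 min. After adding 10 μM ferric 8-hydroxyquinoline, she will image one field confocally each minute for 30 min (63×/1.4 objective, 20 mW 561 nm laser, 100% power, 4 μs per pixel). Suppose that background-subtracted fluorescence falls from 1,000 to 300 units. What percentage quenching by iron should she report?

Mitoferrofluor accumulates in mitochondria and loses fluorescence when its phenanthroline group binds Fe2+. Ferric 8-hydroxyquinoline carries iron into the cells, where it is reduced and can quench the sensor. However, the rhodamine also dims when light destroys it, and intensity alone cannot distinguish these losses.

Bleaching would be minor with a few scans at low power, but she is using a 20 mW laser at full power through a 1.4 NA objective. Even allowing for optical losses, that puts roughly milliwatts into a diffraction-limited spot, whereas live imaging of rhodamines typically uses a few percent of that or less. Thirty scans of the same field could bleach a substantial fraction, with little replacement after washing, and may also damage the mitochondria. Background subtraction and three isolations correct neither effect.

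The total fluorescence loss is (1,000 − 300)/1,000, or 70%, but she cannot report that as quenching by iron. Bleaching would inflate it by an unknown amount.

She should reduce the power to around 1% or the lowest usable setting, and image matched cells without added iron on the same schedule. Iron-dependent quenching is then approximately 100 × [1 − (fraction remaining with iron)/(fraction remaining without iron)]. For illustration, if the control fell from 1,000 to 600, quenching would be 50%. The percentage she reports must come from that comparison, calculated for each isolation.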